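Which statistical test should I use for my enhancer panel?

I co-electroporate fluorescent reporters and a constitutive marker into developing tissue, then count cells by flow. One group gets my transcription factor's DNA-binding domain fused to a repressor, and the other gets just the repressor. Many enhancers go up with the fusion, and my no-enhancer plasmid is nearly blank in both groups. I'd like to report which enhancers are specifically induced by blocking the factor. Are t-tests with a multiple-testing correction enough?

No, because they only tell you whether a reporter went up. These fusions can push up enhancers that have nothing to do with your factor, even relative to the repressor alone. Your blank plasmid doesn't rule that out, since a few times almost nothing still looks like nothing.

Repeat the panel with an enhancer from an unrelated cell type in that tissue, or several if you have them. Use the same backbone, make sure you can count its positive cells, and avoid any enhancer or cell type your factor specifically controls. Run everything with both effectors, with about four biological replicates, on two separate occasions.

Get each reporter's fold change by dividing its mean percent positive with the fusion by its mean with the repressor. Then divide each candidate's fold change by the unrelated enhancer's. Claim specific induction only if the candidate rises significantly and that second ratio is clearly above 1 each time.

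Background can be around two- to fourfold, but that comes from a single system, so go by what you measure. Describe candidates that match your reference as indistinguishable from background.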